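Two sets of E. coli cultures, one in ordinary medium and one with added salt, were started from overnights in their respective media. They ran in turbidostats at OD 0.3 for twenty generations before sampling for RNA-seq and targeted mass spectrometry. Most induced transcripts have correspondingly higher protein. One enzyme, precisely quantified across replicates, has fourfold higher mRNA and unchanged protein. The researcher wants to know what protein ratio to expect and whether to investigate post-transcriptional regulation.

A stable protein at harvest is a mixture of inherited and newly made molecules. After n doublings, the inoculum contributes a biomass fraction f = 2^(−n), and new growth contributes 1 − f.

Set the level in steadily growing controls to 1, and let the treated and control inocula contain T and C. If synthesis follows a constant mRNA ratio r, treated cells contain fT + (1 − f)r, and controls contain fC + (1 − f). The expected ratio is the first quantity divided by the second.

After one or two doublings, fC can dominate the denominator. An untreated overnight can induce the treatment's target genes even more than the treated overnight does, masking induction despite matched media and without classic stationary-phase genes appearing.

These cultures, however, grew for twenty generations, making f about one millionth. Even C = 100 leaves a negligible contribution, and the expression reduces to r.

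The expected protein ratio is therefore four, and the usual reading holds. The researcher should pursue post-transcriptional regulation by measuring the enzyme's translation and degradation rates.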